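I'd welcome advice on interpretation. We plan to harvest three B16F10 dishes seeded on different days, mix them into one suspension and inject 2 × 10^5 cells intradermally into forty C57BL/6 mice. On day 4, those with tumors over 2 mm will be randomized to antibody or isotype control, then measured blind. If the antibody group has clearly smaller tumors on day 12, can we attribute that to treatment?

Dishes of different ages catch my eye, because cells remain marked by how they grew. Yeast's ADH2 promoter is strong in ethanol-grown cells but weak in those that reach ethanol by exhausting glucose in minimal medium, possibly because protein synthesis is then limited. B16F10 has its own version: cultures reaching 80% confluence or more darken and form poorer tumors than gray-to-white cells, even with high viability.

To mimic a treatment effect, however, culture history must differ between your groups. It cannot, since every mouse draws on the same mixture and chance decides who gets antibody. Compare the groups as usual, and attribute a statistically convincing difference to the treatment.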